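Hydrogel microneedles are meant to carry a drug through skin, swelling with the skin's water as they do so. When they are tested under a liquid reservoir with only a loose weight on top, they can lift out. Nothing is delivered, and the drug gets the blame. A clamped grid keeps them in.

Printed arrays are meant to give each island of cells its own gene construct. Rinsing around the time of seeding can contaminate neighbouring islands, possibly by sweeping vector or cells across, so the rinse is best omitted. Both methods assume that something stays where it was put, and in both, adding or moving liquid can break that assumption unnoticed.

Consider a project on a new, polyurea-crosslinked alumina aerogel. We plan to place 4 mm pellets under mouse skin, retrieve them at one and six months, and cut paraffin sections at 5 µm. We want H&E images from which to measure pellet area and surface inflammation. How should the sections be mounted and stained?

The pellet slice corresponds to the needles, and the staining series to the rinse. Should the slice wash away, we would record too little implant and perhaps too few inflammatory cells. Neither earlier remedy transfers, since we can hardly clamp a section or stain it without liquids. The slide coating has to do the holding.

Which coating works is a matter of experience. Polyurea-crosslinked silica aerogel survives sectioning, yet readily leaves poly-L-lysine, silane and Superfrost slides early in staining. Egg albumin-coated glass keeps it through H&E and coverslipping, perhaps by acting as a glue. That evidence is thin, and for alumina it gives us only a suspicion. Start with albumin, and mount an adjacent section on your routine slide. Photograph both before dewaxing and after coverslipping, and commit the batch to a coating only when the pellet's outline is unchanged.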